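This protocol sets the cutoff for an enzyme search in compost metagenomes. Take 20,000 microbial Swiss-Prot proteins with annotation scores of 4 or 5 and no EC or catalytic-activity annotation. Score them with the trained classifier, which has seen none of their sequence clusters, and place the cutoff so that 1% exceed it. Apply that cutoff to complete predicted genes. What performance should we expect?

A percentile this extreme might seem unstable, but 20,000 proteins put about 200 above the cutoff, which is ample.

More consequential is that the background is selected for having no record of the property being sought. Such a background usually contains some real signal, which gathers in the upper tail, exactly where a cutoff is set.

In microbial entries of this kind, roughly 5 to 15% may carry other evidence of catalysis, although that estimate has no assays behind it. Even the lower figure is five times your whole allowance. Hidden enzymes could therefore occupy much of the top 1%. Expect a cutoff that is probably stricter than intended, with genuine compost enzymes discarded as a result. How many depends on how your model scores the hidden enzymes, which its test recall won't tell you.

Missing EC and catalytic-activity annotations do not show that a protein is noncatalytic, however full its entry. Amend the protocol as follows.

1. Retrieve current names, families, reactions, Gene Ontology terms, qualifiers and cautions for all 20,000 proteins.
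2. With predictions concealed, screen for inhibitors, pseudoenzymes and noncatalytic subunits, then grade each protein as enzyme, likely enzyme, uncertain or supported nonenzyme.
3. Compare mean probabilities and fractions above the draft cutoff across the grades.
4. Recalculate the cutoff on supported nonenzymes, both alone and with the uncertain group, since the supported ones may be easier to reject. Record both values before choosing one.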